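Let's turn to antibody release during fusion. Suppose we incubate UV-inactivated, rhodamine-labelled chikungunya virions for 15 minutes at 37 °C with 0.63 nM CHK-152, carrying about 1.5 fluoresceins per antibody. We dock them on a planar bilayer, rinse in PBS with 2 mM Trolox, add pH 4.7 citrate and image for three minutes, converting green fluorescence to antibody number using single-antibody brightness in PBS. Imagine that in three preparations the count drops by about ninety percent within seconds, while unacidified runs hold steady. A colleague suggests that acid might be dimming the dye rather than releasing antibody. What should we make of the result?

I start with the dye, because the count is just green intensity divided by a brightness measured in PBS. Fluorescein's bright dianion is protonated with a pKa near 6.4. At pH 4.7, only about 2% remains in that form, and the other forms are much dimmer under blue excitation. I'd expect roughly a tenfold loss of signal as fast as the buffer arrives, with every antibody still bound. That matches both the size and the speed of the drop. A pH-insensitive dye such as Alexa Fluor 488 would escape this, but fluorescein won't, and Trolox doesn't prevent protonation.

Could it be bleaching? The steady unacidified runs argue against that, but they never test acid dimming, and three preparations would simply repeat the artefact.

So I think the colleague is very probably right, and the drop cannot be read as antibody release, although some release could be hidden within it. I'd return the same particles to antibody-free PBS, where prompt recovery would show that the antibody had stayed. I'd also acidify covalently immobilised labelled antibody to measure dimming alone. To follow release during fusion, I'd relabel CHK-152 with Alexa Fluor 488 and calibrate single-antibody brightness in the pH 4.7 citrate.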